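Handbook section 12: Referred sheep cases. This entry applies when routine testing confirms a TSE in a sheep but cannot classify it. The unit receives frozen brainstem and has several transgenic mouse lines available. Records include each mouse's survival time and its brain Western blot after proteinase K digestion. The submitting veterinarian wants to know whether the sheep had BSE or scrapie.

Band size reflects the recipient as well as the strain. BSE sometimes gives 21K, scrapie can give 19K, and lines with identical PrP can disagree.

1. Test one homogenate in ovine ARQ, ovine VRQ and bovine PrP mice, because relative transmission is the main discriminator. Include BSE and scrapie references per line, since this approach rests on limited goat evidence and needs checking for sheep.
2. Score the mean survival of positives, so that speed counts: under 200 days, 1.00; 200–299, 0.83; 300–399, 0.67; 400–499, 0.50; 500–599, 0.33; longer, 0.17.
3. Multiply by the fraction positive to obtain efficiency. Drop negatives lost before day 100, as they are uninformative.
4. Flag the case as BSE-like if VRQ efficiency falls below both others.
5. Count 19K, 21K and mixed brains individually, since pooling hides minorities. In bovine PrP mice, heavy diglycosylation supports BSE, whereas scrapie-derived 19K is much less glycosylated.
6. Rule out BSE only when efficiencies and blots both favour scrapie. Report disagreement or poor transmission throughout as inconclusive, because low titre can distort the ranking.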